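Picture a DNA duplex with a loop of single strand hanging from its side. You get these when one PCR amplifies a long and a short splice isoform and their strands pair up. They can run above both true products, where people take them for additional transcripts.

Now take a plant RNA called bZIP60. Amplify purely unspliced template and you can still see a little peak at the spliced size, probably because a double hairpin upsets copying. The mechanisms differ, but each method returns more kinds of molecule than it was given.

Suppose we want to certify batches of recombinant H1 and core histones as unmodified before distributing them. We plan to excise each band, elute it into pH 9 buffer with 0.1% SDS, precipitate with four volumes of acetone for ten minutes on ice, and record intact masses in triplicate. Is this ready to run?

Ask whether anything here could change the molecules before we see them. If so, we will blame the sample for our own handiwork. Our counterpart of the PCR is acetone meeting base, which probably forms condensation products that react with protein. Our spurious bands are satellites at steps of 98 Da, and we could reject a perfectly good batch over them. You also need to know that this treatment can make H1 undetectable.

So the plan needs changing, and ten minutes on ice is no guarantee. Precipitate with trichloroacetic acid: one volume of 100% (w/v) stock to three of eluate gives about 25%. Chill for half an hour and spin. You keep H1, and the pellet will redissolve. Only now, with the pellet acidic, bring in cold acetone for two quick washes, and dry it off completely.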